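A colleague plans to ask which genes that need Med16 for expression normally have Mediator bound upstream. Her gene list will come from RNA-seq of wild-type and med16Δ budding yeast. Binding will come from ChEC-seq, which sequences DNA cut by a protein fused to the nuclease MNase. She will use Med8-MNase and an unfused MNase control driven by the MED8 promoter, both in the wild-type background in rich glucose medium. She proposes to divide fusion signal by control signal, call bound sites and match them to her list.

The mention of Med16 alongside this control deserves a moment's thought. In budding yeast, deleting Med16 raises the ChEC-seq signal of unfused MNase expressed from the MED8 promoter. Anyone who divides each genotype's fusion signal by its own control then gives the mutant a larger denominator. Mutant binding is understated to whatever extent the fusion fails to share that rise.

In her design, however, the deletion strain supplies only RNA. Every ChEC-seq library comes from the wild-type background in one medium, so no mutant control enters any calculation. The unfused enzyme does its ordinary job of showing where MNase cuts without being brought there by Mediator.

She should scale each library to counts per million, average replicates that agree, and divide Med8-MNase signal by control signal in matching windows. She can then call enriched upstream sites and intersect them with her gene list. The overlap will tell her which Med16-dependent genes carry Mediator in normal cells, which is exactly what she asked. The analysis should go ahead as proposed.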